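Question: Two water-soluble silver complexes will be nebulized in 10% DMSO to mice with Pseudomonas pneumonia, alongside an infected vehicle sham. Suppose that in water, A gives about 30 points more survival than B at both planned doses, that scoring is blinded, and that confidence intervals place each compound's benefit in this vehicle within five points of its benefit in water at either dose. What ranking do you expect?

Model answer: The design subtracts a common background from every arm, which is valid only if that background doesn't change how the treatments work. A sham cannot establish this. Indeed, 10% DMSO can erase the high-dose benefit of some soluble silver complexes and reverse their dose response.

To overturn this ranking, though, the solvent would have to close a 30-point gap. The stated limits cover both compounds at both doses and allow only about ten points in total. With a meaningful interaction excluded, a common vehicle is sound. Run the study as planned, compare each arm with the one sham, and expect A to lead.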